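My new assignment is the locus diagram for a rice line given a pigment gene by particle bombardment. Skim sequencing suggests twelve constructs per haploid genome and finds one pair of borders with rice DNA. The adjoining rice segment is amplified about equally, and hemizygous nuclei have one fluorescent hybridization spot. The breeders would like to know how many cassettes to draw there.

Twelve is only the genome-wide total. Despite the tidy agreement, some could form a construct-only concatemer whose two borders were missed and whose spot is unresolved. Before drawing, I'll cut leaf DNA once per construct, blot it and probe for the construct. Unit-length fragments will indicate head-to-tail copies, and the predicted border fragments' fraction of the signal, times twelve, will estimate those interspersed with rice DNA. I'll cross-check using two-color fiber-FISH for construct and flank, keeping fibers that show construct alone. Those could reveal another array, though they won't tell me its location.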